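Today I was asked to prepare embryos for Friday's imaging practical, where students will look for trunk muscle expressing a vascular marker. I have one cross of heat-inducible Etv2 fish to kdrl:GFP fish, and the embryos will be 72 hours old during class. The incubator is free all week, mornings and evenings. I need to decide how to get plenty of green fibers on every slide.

I should shock the class embryos once, at 24 hours, for 30 minutes at 38.5°C. Morning and evening top-ups feel like insurance, but four shocks 12 hours apart would probably leave the students no green fibers at all. Etv2 ordinarily acts briefly, and fast muscle responds only at around 22 to 30 hours. Later doses recruit nothing and can do damage.

The evidence is only qualitative, so I will use spare embryos to compare one, two and four shocks, all begun at 24 hours and viewed at 72, beside equally warmed noncarriers. Other spares can confirm the responsive ages and show when Etv2 clears and GFP appears.

I will inspect native vessels and look for swelling around the heart. If fibers dim, I will follow them, stain for apoptosis and look again later. I will not call them converted without lineage tracing and blood flow.

My handout should add that human cultures can convert with ETV2 left on for days, so there I would also test continuous induction, with and without withdrawal.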